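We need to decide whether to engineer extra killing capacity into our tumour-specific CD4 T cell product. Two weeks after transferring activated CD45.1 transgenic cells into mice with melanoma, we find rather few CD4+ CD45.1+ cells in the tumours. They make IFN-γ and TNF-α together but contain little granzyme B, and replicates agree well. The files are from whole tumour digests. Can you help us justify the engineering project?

Reanalyse before committing, because your product may already yield killers that you have excluded. Activated donors in tumours can include many CD4-negative cells with more granzyme and less cytokine co-production, so requiring CD4 could create the profile you describe.

Gate all live CD45.1 singlets, recalculate numbers and function, and then separate by CD4, taking proportions from unstimulated samples. If a negative subset emerges, sort both subsets and compare their killing of MHC-II-positive targets bearing cognate or irrelevant peptide. Base the proposal on whether the whole donor population kills poorly.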